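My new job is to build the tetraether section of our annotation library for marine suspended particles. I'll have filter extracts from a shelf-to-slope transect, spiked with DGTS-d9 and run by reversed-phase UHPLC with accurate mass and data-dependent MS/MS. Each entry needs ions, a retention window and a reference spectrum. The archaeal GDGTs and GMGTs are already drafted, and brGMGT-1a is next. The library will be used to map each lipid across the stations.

It would be quickest to clone an archaeal GMGT entry and edit the mass, but that would build a miss into every future search. Those entries look a few minutes before the unbridged lipid. In marine particles, brGMGT-1a comes just after brGDGT-1a, with two maxima at about 0.4 and 0.7 minutes. Those figures belong to one reversed-phase method, so the library should store whatever I confirm on ours. I mustn't import the normal-phase delay of some 20 minutes either.

I need the anchor first. That's brGDGT-1a, C₆₆H₁₃₂O₆, with [M+H]⁺ at 1022.010. I'll take the precaution of a tolerance near 3 ppm, as brGMGT-1a carrying two carbon-13 atoms falls only about 9 ppm short of it.

Then I'll pull out 1019.994 for C₆₆H₁₃₀O₆, go straight to the minute after the anchor, and afterwards scan the rest of the chromatogram.

That formula also belongs to the single-ring brGDGT-1b, so a mass hit doesn't earn a name. I'll compare the fragments of each peak with published spectra, treating the two maxima separately. Anything matching brGDGT-1b stays out of this entry. Where the instrument hasn't triggered MS/MS, a double peak right behind the anchor gets a provisional assignment. If nothing matches clearly, I'll run an extract known to contain brGMGT-1a before writing it off.

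For integration, the entry should cover both maxima if both qualify. They may be isomers, but that hasn't been shown, so I'll give them one name. I'll have the software sum the proton, ammonium and sodium adducts where present and divide by DGTS-d9. With no response factors, the output is for following this lipid between stations.

I'll start a fresh entry with a trial window over the minute after brGDGT-1a, and fix its limits around the peaks whose spectra match.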